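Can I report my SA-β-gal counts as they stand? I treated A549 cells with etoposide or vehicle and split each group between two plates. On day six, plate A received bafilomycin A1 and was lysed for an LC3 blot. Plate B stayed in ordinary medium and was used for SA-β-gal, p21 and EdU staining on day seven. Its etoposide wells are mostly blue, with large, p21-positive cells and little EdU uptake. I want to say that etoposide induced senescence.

Yes, the usual scoring is appropriate. Bafilomycin becomes a concern when the cells being stained have themselves been exposed to it. It disrupts lysosomes and can suppress SA-β-gal long after removal, making senescent cells seem to vanish. Your bafilomycin went only onto plate A, which became lysate. The cells on plate B never encountered it, so you have no reason to replace the assay.

Choose fields without regard to their color, hide the treatment labels, and apply the same positivity threshold to every image. Divide blue cells by total cells for each well, then summarize across independent experiments. Make sure both groups were developed for the same time at pH 6 without added carbon dioxide, and that the vehicle wells were not overgrown, since confluence can produce background staining.

Present the p21 and EdU results next to those percentages. Together with the enlargement, they support your statement that etoposide induced a senescent phenotype. If you also want to call the arrest permanent, follow drug-free cultures for regrowth.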